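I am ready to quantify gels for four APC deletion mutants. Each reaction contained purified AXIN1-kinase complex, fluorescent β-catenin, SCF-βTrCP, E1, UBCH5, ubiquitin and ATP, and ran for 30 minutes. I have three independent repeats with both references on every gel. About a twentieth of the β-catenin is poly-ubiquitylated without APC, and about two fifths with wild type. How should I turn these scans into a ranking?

Score the gels you already have, normalizing each mutant to the references from its own experiment: [f(mutant) − f(no APC)]/[f(wild type) − f(no APC)]. Here f is poly-ubiquitylated β-catenin divided by all β-catenin in the lane. Zero means no stimulation, and one means wild-type activity.

This comparison becomes unreliable when the AXIN1-kinase complex converts much of the substrate unaided, squeezing the variants together. That calls for partial GSK3 inhibition in all reactions. Your baseline is only a twentieth, however, and wild type gives roughly eightfold stimulation with substrate to spare. Your window is already wide, so you need no inhibitor.

Measure the β-catenin fluorescence, since a ubiquitin signal would also include free chains and modified APC. Draw the boundary just above the mono- and di-ubiquitylated species and hold it constant across lanes. APC produces shorter chains on more molecules, so counting only the top of the smear could penalize active mutants.

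Show all three scores for each mutant, and group together those you cannot distinguish. A normal score still leaves open defects that require other cellular factors.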